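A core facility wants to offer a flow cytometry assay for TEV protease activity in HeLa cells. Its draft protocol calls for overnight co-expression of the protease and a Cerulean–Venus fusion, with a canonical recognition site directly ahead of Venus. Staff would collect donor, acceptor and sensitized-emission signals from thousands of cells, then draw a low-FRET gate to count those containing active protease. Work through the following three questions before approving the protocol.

**1. Will cells with active protease form a tight population near zero FRET?**

No. In HeLa cells, this site is only partly cut overnight, even at a high protease dose. Expect more than half of the FRET to remain, with wide variation between cells and a loss of acceptor relative to donor. The limitation arises inside the cells, so it applies to a cytometer as much as to a microscope. The gate would miss many cells containing active protease.

**2. Should methionine replace the glycine at P1′ to protect the released Venus?**

No. That residue becomes the fragment's N-terminus and can affect its stability, but methionine there nearly abolishes cleavage in these cells. Its tolerance in vitro is a poor guide.

**3. What protocol should the facility approve?**

Keeping glycine and placing FLAG directly after it gives nearly complete cleavage with much less protease plasmid and preserves the acceptor. Staff should build that reporter and transfect about 500,000 cells in a 12-well plate with 100 ng of each plasmid. The next day, they should set the low-FRET gate against a reporter-only control and count the cells inside it.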